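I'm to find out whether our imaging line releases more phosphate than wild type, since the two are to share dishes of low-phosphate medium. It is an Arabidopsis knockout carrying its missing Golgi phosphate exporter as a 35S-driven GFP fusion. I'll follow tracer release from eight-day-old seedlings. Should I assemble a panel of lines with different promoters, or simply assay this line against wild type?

A protein made far above its usual level gives me pause, because surplus copies can escape the controls that keep the rest in place. With this exporter, heavy expression can raise efflux as much as deletion does, probably through a faint pool at the plasma membrane. A working fusion can then look dead.

But that mistake requires me to read efflux as a verdict on the fusion, and nobody wants one. The question is whether these particular seedlings put extra phosphate into their dish. If misplaced transporter lets it out, that phosphate reaches the neighbours just the same, and belongs in my answer. Lines with other promoters would describe plants that we won't be using.

I'll assay the imaging line directly against wild type: load for two hours, wash cold, follow release into the intended medium, and divide medium counts by medium plus tissue counts.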